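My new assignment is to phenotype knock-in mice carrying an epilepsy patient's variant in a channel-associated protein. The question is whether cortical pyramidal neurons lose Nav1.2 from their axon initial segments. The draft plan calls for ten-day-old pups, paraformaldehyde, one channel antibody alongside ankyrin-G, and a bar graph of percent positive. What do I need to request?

A quick graph could declare the channel missing where it is merely undetected. Purkinje Nav1.6 deficits can disappear with different staining, and I should check whether cortical Nav1.2 behaves likewise.

I'll request glyoxal, a second antibody and at least three pups per genotype per fixative, then score all four combinations blind for fraction and unsaturated intensity. If counts even out but mutants stay faint, I'll report weaker signal. If both measures match, I'll report no detectable difference. I'll accept a deficit only if it holds in a second protocol labeling almost every control segment.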